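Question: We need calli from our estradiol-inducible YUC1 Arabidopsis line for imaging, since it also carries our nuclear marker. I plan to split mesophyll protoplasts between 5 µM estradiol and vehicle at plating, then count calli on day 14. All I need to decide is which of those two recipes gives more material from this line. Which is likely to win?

Best answer: This resembles designs in which an uninduced control is mistaken for a true zero. Repressed genes often retain some expression, and with YUC1 that can be enough to boost callus. The vehicle count then runs high and conceals the gene's contribution.

But that misleads only someone estimating the gene's contribution. You are choosing between two recipes for a line you'll use either way. Any callus due to leak is real material that you'll also get in routine culture, so it belongs in the count.

Expect vehicle to match or beat 5 µM, since strong YUC1 induction tends not to help, though lines vary. Run your comparison as planned, with equal densities, 0.1% DMSO in both arms and three independent isolations, and adopt whichever gives more calli per protoplast plated.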